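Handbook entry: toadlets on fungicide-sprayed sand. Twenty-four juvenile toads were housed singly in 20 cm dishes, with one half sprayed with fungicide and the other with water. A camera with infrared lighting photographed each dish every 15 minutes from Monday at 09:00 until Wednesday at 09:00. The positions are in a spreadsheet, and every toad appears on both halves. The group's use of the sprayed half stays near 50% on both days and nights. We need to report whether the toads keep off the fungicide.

Most people would first calculate each toad's share of time on the sprayed half and test those shares against 50%. That is the right analysis here.

An even split misleads when observation lasts only an hour or so. Some toads have not yet moved, and a preference in resting place may not have emerged, so even a strongly avoided product can look neutral. These photographs cover 48 hours, so go ahead.

1. Drop positions within a 2.5 cm strip along the midline, because a toad there may be touching both surfaces.

2. Calculate each toad's occupancy as 100 × treated positions / (treated positions + clean positions). Photographs 15 minutes apart are adequate, since denser scoring barely changes the mean over a recording this long.

3. Plot hourly and cumulative occupancy for the report. This documents that the estimate was steady. State also that every toad visited both halves, which shows that each encountered the choice.

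4. Compare the 24 values with 50% using a Wilcoxon signed-rank test. Use one value per toad, because photographs of the same animal are not independent. With a single product, no correction across products is needed.

5. Give the estimate with a confidence interval. Individuals vary widely, and readers need to see how large a preference remains compatible with the data.

6. Report avoidance if occupancy is significantly below 50%. Otherwise, write that no avoidance was detected over 48 hours on sprayed sand. There is no reason to repeat the test for longer, because it already covers two full cycles of activity and rest without drift.

7. Name the species and substrate in the conclusion, since behaviour on sand in a dish may differ from behaviour on field soil.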